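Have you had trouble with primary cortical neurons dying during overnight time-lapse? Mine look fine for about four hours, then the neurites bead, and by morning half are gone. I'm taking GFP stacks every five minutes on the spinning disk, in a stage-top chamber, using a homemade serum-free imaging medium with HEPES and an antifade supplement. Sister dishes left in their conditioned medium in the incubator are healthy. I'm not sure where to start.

I'd suspect the imaging medium first, then phototoxicity, then the chamber.

1. Neurons tolerate complete medium changes poorly, losing trophic support and sometimes suffering excitotoxicity. Image in their own conditioned medium with 5% CO2. Leave out the antifade, since some work by removing oxygen, and check your recipe for glutamate or missing magnesium. Without CO2, try low-fluorescence Hibernate E with B-27.
2. Stacks every five minutes add up to a lot of blue light, and illuminated HEPES with riboflavin generates peroxide. Try 15-minute intervals, three to five planes, 2 by 2 binning and the lowest usable laser power.
3. Evaporation or overheating can also cause delayed beading. Fill the humidifier, use a gas-permeable sealing lid, and confirm 36 to 37°C in a dummy dish. Weighing it before and after reveals water loss.

You can separate these in one night. Put one dish in imaging medium in the incubator, and another in conditioned medium on the stage with CO2, imaging only a few fields. Death in the incubator implicates the medium, death only in imaged fields means light, and death across the stage dish points to the chamber. If both stay healthy, the likely problem is your medium under stage conditions, so carry on with conditioned medium.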